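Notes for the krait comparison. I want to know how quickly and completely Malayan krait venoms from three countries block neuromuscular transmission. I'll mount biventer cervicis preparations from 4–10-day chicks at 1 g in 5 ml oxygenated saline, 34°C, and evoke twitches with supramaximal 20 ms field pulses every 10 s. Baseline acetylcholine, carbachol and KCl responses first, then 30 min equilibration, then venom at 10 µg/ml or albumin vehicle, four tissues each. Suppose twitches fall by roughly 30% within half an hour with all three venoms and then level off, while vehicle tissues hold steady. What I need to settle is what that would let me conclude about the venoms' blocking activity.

Your pulses may be doing more than exciting the nerve. Selective nerve stimulation in this preparation normally uses about 0.1–0.2 ms, so 20 ms is roughly a hundred times longer. At supramaximal voltage, that should excite muscle fibres directly, bypassing the junction. Direct excitation would need to sustain about 70% of the twitch to explain your plateau, which is entirely plausible. Steady vehicle tissues would not reveal it.

Could the bath glass or bubbling remove venom through adsorption or foaming? You are adding 50 µg, and most would have to disappear. Krait venom at 10 µg/ml should ordinarily abolish nerve-evoked twitches, and its main toxins act almost irreversibly, so this is a poor explanation. Residual carbachol or KCl could depress twitches, but washing, equilibration and stable albumin controls argue against that.

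You therefore could not conclude that the venoms produce only 30% block, or that they are equally fast or potent. Most likely, transmission is largely or completely blocked and the remaining twitch is direct muscle stimulation, which also distorts the time course.

Check whether 20 ms is a slip for 0.2 ms. Use 0.2 ms or less, re-establish supramaximal voltage, and confirm that about 10 µM tubocurarine abolishes twitches, washing to full recovery before adding venom. In any tissue already at the plateau, a twitch that survives tubocurarine confirms direct excitation. Then compare times to 50% and 90% block, adding a lower dose such as 3 µg/ml. Repeat the agonists afterwards, since lost acetylcholine and carbachol responses with preserved KCl contraction indicate postsynaptic block.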